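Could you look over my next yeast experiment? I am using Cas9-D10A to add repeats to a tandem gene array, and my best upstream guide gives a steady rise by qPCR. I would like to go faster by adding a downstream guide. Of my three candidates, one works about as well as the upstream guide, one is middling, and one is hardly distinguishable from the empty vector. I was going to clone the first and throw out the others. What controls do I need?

Keep all three, and make the middling one your leading candidate. A second strong nick may add little or even stop expansion, while a weaker one can raise the total well beyond the sum of the two. Even your apparently useless guide could be a good partner.

1. Pair the upstream guide with each candidate. Your controls are every guide alone and no guide, all in the final construct, because moving a target can change its strength.
2. Induce at least triplicate cultures for about three days, and run qPCR before and after.
3. Count generations by adding up log2(final density / initial density) for all passages. Divide the copies gained by that total.
4. Divide each pair's rate by its combined solo rates. A value above one suggests synergy, which you can test as a two-way ANOVA interaction with multiple-comparison correction.
5. Take forward the pair with the largest actual gain, and verify the array with long reads.

This recommendation rests on a small number of pairs, so let your own comparison settle it.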